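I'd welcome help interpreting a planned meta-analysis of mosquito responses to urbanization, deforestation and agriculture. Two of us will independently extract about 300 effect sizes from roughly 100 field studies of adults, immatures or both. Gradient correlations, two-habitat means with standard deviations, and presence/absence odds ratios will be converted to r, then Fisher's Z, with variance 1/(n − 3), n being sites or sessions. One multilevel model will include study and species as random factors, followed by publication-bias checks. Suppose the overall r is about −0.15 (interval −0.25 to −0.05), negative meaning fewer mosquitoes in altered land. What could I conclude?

One concern is that you are pooling occurrence with abundance, and adults with immatures. These could give different effect sizes, but all are oriented to the same question, and coarse presence/absence records tend to weaken correlations rather than reverse them. To create your result from nothing, a subset holding a fifth of the weight would need a spurious r of roughly −0.6, which is implausible. Fitting measurement type and life stage as moderators will show any smaller shift.

The variance of 1/(n − 3) is also approximate for converted effects, and repeated sessions can overstate precision. However, with about 100 studies, variation between studies and species will probably dominate the uncertainty. Your interval would have to widen by half to reach zero, which modest reweighting is unlikely to do.

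Provided the publication-bias checks are unremarkable, you could conclude that mosquito abundance or occurrence is, on average, modestly lower in altered land across the species and settings studied. The r of −0.15 is a weak association, not a 15% decline. It need not hold for every species or land use, and it does not imply lower disease risk, since vectors such as Aedes aegypti thrive in towns. Report the heterogeneity and a prediction interval alongside it.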